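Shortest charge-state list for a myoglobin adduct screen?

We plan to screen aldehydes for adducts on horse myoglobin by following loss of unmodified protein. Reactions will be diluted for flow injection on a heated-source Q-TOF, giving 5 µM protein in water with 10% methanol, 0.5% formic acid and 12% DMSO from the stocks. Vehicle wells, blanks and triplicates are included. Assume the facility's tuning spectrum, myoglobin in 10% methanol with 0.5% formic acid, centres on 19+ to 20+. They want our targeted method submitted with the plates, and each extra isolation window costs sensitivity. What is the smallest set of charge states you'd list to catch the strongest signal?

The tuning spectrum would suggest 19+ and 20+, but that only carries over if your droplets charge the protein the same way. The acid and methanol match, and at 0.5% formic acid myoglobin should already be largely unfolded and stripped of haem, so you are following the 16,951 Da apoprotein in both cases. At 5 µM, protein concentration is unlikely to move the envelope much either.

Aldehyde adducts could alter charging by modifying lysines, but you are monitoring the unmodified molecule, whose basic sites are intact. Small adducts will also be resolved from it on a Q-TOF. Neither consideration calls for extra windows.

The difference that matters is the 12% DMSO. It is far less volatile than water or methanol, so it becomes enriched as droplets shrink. That is reason to choose windows at your actual DMSO level, but would they move up or down? First principles don't decide it. The direction had to be measured experimentally: in heated sources, about 5 to 15% DMSO can reduce charge even on acid-unfolded proteins, by two or three charges towards the top of that range. Staying at 19+ and 20+, or going higher, therefore risks isolating weak peaks.

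I'd list 16+, 17+ and 18+, near m/z 1060.5, 998.2 and 942.8, and sum them. The evidence is thin and varies between labs, so make one full scan of a vehicle well the first injection, and have the facility move the windows if the apex disagrees.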